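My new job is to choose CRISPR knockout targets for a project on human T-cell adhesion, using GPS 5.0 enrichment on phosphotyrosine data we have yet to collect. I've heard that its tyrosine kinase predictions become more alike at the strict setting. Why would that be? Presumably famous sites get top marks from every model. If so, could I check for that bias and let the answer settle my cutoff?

The effect is something I can plan on. Going from a 15% to a 4% false-positive rate increases overlap among these kinases, including ones as far apart as JAK1 and PTK2. Arithmetically, unshared sites are dropping out proportionally faster than shared ones.

Why they do is unsettled. The models may indeed score the same heavily studied sites highest, or they may just prefer similar motifs. My proposed check wouldn't choose a cutoff anyway. Sites recorded in more databases generally collect more kinase assignments, but that is equally true where tightening reduces overlap.

So I'll do the adhesion enrichment at both 15% and 4%. I won't treat the looser run as the truth, since its more distinct sets include more false positives and aren't known to point to the right enzyme more often. For each hit, I'll pull out the supporting sites and look at who else is predicted for them. Every kinase sharing a signal goes on the knockout list.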